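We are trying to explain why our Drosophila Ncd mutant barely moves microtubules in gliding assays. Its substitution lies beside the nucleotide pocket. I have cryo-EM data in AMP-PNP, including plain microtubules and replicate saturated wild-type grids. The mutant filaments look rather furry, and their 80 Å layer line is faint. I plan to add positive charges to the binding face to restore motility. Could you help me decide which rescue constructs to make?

Those furry edges suggest that your motor is already on the microtubules, in many poses. Irregularly positioned heads contribute little to the 80 Å line even at full occupancy, so raising affinity might address a defect you do not have.

Measure the bound material before ordering constructs. Make real-space averages from aligned segments of intact filaments, however sparse they appear, with defocus and protofilament number matched across samples. Collapse each average along its length and put the tubulin walls on one scale. Most importantly, total the exterior density, M, across the entire fuzzy zone. Your coverage estimate is (M − M_bare)/(M_saturated − M_bare), judged against variation among the wild-type replicates.

Evidence for this approach is limited, and highly mobile heads can vanish from averages. Back it up by pelleting the mutant with and without microtubules in your AMP-PNP grid buffer.

If density and pelleting are both low, affinity-restoring constructs are reasonable. If binding approaches wild type, interpret the faint line as disorder and direct your rescue toward helping the attached head dock firmly.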